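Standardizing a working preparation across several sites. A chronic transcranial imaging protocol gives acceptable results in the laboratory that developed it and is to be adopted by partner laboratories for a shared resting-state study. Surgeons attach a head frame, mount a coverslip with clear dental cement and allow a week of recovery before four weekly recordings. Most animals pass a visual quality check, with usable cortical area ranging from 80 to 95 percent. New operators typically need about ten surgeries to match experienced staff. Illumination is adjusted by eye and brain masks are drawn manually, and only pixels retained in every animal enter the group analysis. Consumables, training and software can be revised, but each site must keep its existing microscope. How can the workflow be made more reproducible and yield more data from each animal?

I'd first drop the rule that a pixel must survive in every animal, because scattered defects shrink the shared area as the study grows. Register images to a common atlas, keep individual masks and analyze each pixel or connection wherever a preset share of animals, say 80 percent, contributes. Use a mixed model accounting for site and repeated sessions, and publish the coverage map.

Next, replace judgments by eye with measurements. Set illumination with a power meter, then adjust exposure to put the brightest cortex near 70 percent of saturation. Collect dark frames and image a common reference target daily. Generate masks automatically from vessel contrast and temporal noise, with blinded review, and run one pipeline that brings all microscopes to a common resolution and frame rate.

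For surgery, try mounting the coverslip with UV-curing optical adhesive (NOA61), without chemical pretreatment. Self-curing cement can lock in bubbles and drying artifacts, whereas NOA61 stays liquid while even a novice removes defects. Results vary between labs, so compare usable area with both materials through the fourth recording in your pilot. If you keep cement, standardize the product, mixing ratio and timing. Record why each patch of cortex is lost so that training targets the commonest defect. Use videos and cadaver practice, and qualify operators by results, such as three consecutive windows above 90 percent usable area.

Match habituation, time of day and recording length, aiming for about 30 minutes with movement monitoring. Pilot three to five mice per site before freezing the protocol, and balance experimental groups within sites, since statistics cannot separate a fully confounded site and treatment.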